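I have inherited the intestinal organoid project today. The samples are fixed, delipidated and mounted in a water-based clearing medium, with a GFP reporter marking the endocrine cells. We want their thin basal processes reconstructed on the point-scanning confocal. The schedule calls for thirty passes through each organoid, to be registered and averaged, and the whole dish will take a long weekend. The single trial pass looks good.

Averaging assumes that each pass sees the same signal, but mine will bleach the GFP progressively. Lower power only partly helps, since the organoids at the back of the queue will also fade just sitting there.

My main change is therefore to mix 1 g of EDTP (Quadrol, which is not EDTA) into every 99 g of medium. I will equilibrate the organoids in darkness and keep that concentration in any mounting gel and in the dish, so it cannot wash out. I expect a brighter start and modestly slower bleaching, which still means keeping exposure low. A much larger dose risks changing the sample's size.

I cannot assume it works in our medium, so spare organoids will go through all thirty passes with and without it. EDTP is alkaline and GFP responds to pH, so I also need a pH-matched control. I will calculate retention as final divided by initial intensity, subtracting background and starting after equilibration. Before the weekend, I will also check refractive index and organoid diameter.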